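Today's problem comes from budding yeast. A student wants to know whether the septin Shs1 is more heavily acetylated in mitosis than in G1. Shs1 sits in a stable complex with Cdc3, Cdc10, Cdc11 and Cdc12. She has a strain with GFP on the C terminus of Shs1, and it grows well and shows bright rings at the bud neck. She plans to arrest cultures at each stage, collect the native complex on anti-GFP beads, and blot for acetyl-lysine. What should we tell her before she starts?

We should tell her to move the GFP to Cdc11 and leave Shs1 untagged. A terminal tag can suppress the very modification you are measuring, and C-terminal GFP greatly reduces detectable Shs1 acetylation. She could get two nearly empty lanes and decide there was nothing to study. Those bright rings show that the fusion assembles, which it can do while poorly acetylated.

Would a small epitope be safer? She can't count on it. Even triple HA, about 3 kDa, appears to remove most of the signal, though poorer recovery may contribute. Nor does distance from the acetylated lysines protect her, because a protein's tail can be needed for acetylation elsewhere.

So here is the experiment. She arrests the Cdc11-GFP strain at each stage, lyses under native conditions, and binds the extracts to the beads. Cdc11 is a good bait because it recovers Shs1 well and its fusion runs clear of it. She washes in 300 mM sodium acetate with 0.5% NP-40, which leaves the complex intact. She splits each eluate between a silver stain and blots, using 7.5% gels and checking that Shs1 really separates from the similarly sized Cdc3.

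She probes with two independent anti-acetyl-lysine antibodies, since they recognize different sites, and reads the native Shs1 band. She confirms its identity by mass spectrometry or by its disappearance when SHS1 is deleted. For each stage, she divides that band's acetyl signal by the amount of Shs1 recovered, and compares those ratios. If the Cdc11-GFP band is blank, she concludes nothing about Cdc11, which now carries the tag.

The evidence for this effect comes from unquantified blots of Shs1 alone. The mechanism is unknown, and a partner's tag could have effects too. If she wants to use her original strain later, she should first compare its ratio with that of untagged Shs1.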